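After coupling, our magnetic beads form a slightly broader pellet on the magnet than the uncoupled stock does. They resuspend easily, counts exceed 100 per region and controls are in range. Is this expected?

Yes, that's expected, and nothing you describe suggests a problem. Coupling changes the beads' surface charge, and the protein and detergent in the storage buffer affect how they pack against the plastic, so the pellet often looks a little different from the stock. Easy resuspension, good counts and controls in range are what matter, and you have all three.

Carry on as usual, giving them a minute or two on the magnet and aspirating from the side away from the pellet, since a broader one is easier to catch with the tip. I'd only look again if counts started falling or you saw clumps that survived vortexing and brief sonication.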